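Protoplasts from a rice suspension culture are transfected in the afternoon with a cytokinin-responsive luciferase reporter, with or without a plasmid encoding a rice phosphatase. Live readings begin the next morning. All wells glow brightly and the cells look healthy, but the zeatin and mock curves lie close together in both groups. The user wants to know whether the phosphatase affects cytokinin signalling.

Start reading about six hours after transfection, and co-express a B-type response regulator such as ARR2. Overnight, basal light climbs and can hide induction, presumably through accumulated luciferase. Even an early reading may show little induction if the cells' own regulators are scarce, leaving the phosphatase almost nothing to inhibit. Add zeatin or mock at hour seven, record until hour seventeen, and compare the zeatin-minus-mock area with and without phosphatase. This advice rests on one Arabidopsis culture, so try starts at six to eight hours and several regulator doses in rice.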